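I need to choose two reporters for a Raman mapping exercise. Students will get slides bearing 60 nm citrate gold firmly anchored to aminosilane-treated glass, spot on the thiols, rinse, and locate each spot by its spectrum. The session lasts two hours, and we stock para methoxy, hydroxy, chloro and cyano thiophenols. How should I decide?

These labels will displace a charged surface layer, which can make particles clump when repulsion is all that separates them. In suspended citrate gold, stability follows the Hammett constant rather than hydrophilicity: electron-withdrawing groups preserve charge, while polar donors such as methoxy and hydroxy cause aggregation. For a suspension, I would shortlist strongly positive σp before looking at spectra.

But clumping requires particles that can move and meet. Mine are fixed to glass before any thiol touches them, so there is no dispersion to lose.

All four compounds remain candidates. I'll record each on a spare slide and choose the two with strong bands that beginners can most easily tell apart.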